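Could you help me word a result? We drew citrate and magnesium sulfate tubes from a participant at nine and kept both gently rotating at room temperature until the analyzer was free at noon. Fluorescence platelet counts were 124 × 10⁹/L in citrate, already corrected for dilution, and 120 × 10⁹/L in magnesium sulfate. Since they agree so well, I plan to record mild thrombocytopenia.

Withhold that label and promptly count a fresh EDTA sample, because this participant is probably normal. Rotation clumps platelets, roughly doubling citrate's three-hour loss to about 30%, beyond the usual 10–20% allowance. Magnesium sulfate is stable upright but loses similarly when rotated, so your tubes share the same error. EDTA counts barely move.

Report the measured values alongside an approximate fresh count of 124 / 0.70, or 177 × 10⁹/L, noting that individual losses vary widely. If this person clumps in EDTA, redraw into magnesium sulfate and keep it still.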